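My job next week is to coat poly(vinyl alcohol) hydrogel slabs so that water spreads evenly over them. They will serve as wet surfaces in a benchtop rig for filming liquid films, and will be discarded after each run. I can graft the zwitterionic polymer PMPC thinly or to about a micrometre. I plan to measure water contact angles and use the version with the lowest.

I remember that contact angle misleads when this gel goes into a mouse's abdomen, where thick PMPC wets perfectly but produces several times the scar thickness of bare gel. That harm needs a living host, whatever feature of the coating provokes it. My slabs go from the rig to the bin, and spreading water is their whole job, so the angle measures exactly what I want. A thin layer would barely change it. I will grow the micrometre coating, measure the angles and take the lowest, as planned.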